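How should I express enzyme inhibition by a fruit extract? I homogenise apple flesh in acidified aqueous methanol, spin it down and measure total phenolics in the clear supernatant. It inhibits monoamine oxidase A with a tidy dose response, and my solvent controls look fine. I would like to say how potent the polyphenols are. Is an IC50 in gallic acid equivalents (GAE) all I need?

That number would credit the polyphenols with inhibition that may partly belong to a protein. Even clear apple extracts made this way retain substantial thaumatin-like protein, and the isolated protein fraction inhibits monoamine oxidase A. Solvent controls cannot reveal it.

Load extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE, beside plain sample buffer, and stain with Coomassie. Look for a band near 33 kDa.

If it appears, separate the extract by non-denaturing gel filtration, for example on Superdex 75. Protein emerges around 0.6 column volumes. Polyphenols cling to the resin, so collect past 1.3 volumes. On a 120 mL column, release the remainder with 1 mL of 1 M NaOH and neutralise it promptly.

Check that the polyphenol pools lack the band and remeasure their GAE. Then assay them, the protein and the crude extract against matched blanks, giving the protein's potency in protein units.

Evidence across cultivars is lacking, so let your own gel guide you. If you claim only whole-extract activity, you can skip the separation.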